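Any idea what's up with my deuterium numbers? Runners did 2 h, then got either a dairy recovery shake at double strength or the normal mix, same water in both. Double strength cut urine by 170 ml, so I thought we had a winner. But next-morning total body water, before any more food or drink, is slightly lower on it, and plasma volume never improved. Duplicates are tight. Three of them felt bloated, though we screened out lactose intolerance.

Your deuterium numbers may be fine. My best bet is that the double-strength shake was incompletely absorbed, so less urine looked like better rehydration. After hard exercise, a concentrated dairy drink can exceed carbohydrate absorption even without lactose intolerance. The excess holds water in the bowel and can leave as loose stool, which fits the bloating and flat plasma volume. An extra 200 g or so of stool per runner would erase your 170 ml. Alternatively, slow stomach emptying may just have delayed urine until after collection ended, helped by the extra protein's urea load.

I wouldn't read much into the slightly lower total body water. Deuterium dilution is typically good to about 1 to 2%, or 400 to 800 ml, so it can't readily resolve 170 ml. Tight duplicates only show that the assay repeats. The tracer also mixes with gut water, so fluid still sitting there wouldn't explain a low result. Check equilibration time and, if you redosed, that each dose had a fresh background sample.

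Start by asking all the runners about stools during recovery and overnight, and comparing morning nude masses. Next time, standardise evening intake, collect urine through the first morning void, and weigh runners around bowel movements, bladder emptied first, subtracting 75 to 90% of stool mass from retained water. If you can, measure breath hydrogen at baseline and half-hourly for at least four hours. Extra stool loss or a hydrogen rise above 10 to 20 ppm suggests poor absorption, while catch-up urine means the benefit was temporary. If none appears and mass is higher, suspect tracer noise.

For now, treat the 170 ml as a best case and stay with the normal mix. If you want the extra nutrients, spread them over two to three hours with more water.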